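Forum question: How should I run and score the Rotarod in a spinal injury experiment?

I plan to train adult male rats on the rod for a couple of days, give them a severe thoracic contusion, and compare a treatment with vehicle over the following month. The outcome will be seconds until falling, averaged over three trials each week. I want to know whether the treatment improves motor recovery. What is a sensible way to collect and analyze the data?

Best answer: Your test needs a badly injured animal to cooperate. After this injury in male Wistar rats, some previously competent animals, as many as a third to a half regardless of treatment, do not grasp the rod. Their 0 s looks identical to that of a rat that tries and falls instantly. They may be unwilling or unable. In another strain, check whether it happens.

Before starting, define an attempt as a forepaw grasp, and fix your retry allowance and analysis rule. Film every trial and have a blinded observer mark grasp or no grasp separately from latency. Report non-attempts by group and week, analyze with and without their zeros, and state whether the conclusion changes.

Then compare non-graspers with rats that stay on, using that week's BBB locomotor score, weight, pain signs and cage-lid grip. Good retries, or a match on all four, make refusal likely, and treating persistent non-attempts as missing is then the first thing to try. Otherwise keep the zeros in your main analysis, since discarding the most impaired rats overstates recovery.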